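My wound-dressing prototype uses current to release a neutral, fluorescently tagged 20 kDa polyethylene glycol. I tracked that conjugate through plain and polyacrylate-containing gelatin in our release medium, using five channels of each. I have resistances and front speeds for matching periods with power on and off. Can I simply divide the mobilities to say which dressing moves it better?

Front speeds reflect both fluid flow and how a molecule negotiates the pores. Bigger molecules can lag in dilute gelatin yet speed up in anionic blends, so a smaller substitute can distort the comparison severalfold. You tracked the payload itself, so go ahead.

Calculate μ = (v_on − v_off)/(IR/L) from each channel's speeds, current, resistance and length. Average by gel, divide, and report that ratio for your conjugate. Findings on size dependence vary, so check both gels again if your payload changes.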